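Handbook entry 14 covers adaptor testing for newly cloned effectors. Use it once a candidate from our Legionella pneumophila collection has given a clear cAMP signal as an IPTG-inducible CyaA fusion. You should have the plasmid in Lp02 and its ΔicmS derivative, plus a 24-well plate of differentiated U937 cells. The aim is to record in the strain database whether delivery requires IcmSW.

1. Blot hourly culture samples for DotL. Only the mutant degrades it on entering stationary phase, so even phase-matched cultures can falsely suggest dependence.
2. Induce for about 2.5 hours from early exponential phase. Dot/Icm is already functional, so you need not await motility.
3. Harvest both strains in late exponential phase, before the mutant's DotL declines. This matters most, because losing DotL also impairs adaptor-independent export.
4. Include RalF, which needs no adaptor. If its export drops in the mutant despite equal expression, repeat with younger cultures.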